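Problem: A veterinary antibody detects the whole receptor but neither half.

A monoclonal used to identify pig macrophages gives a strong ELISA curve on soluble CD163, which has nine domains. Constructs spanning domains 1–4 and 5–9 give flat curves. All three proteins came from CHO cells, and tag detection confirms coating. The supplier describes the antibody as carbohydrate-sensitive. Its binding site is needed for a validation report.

Likely explanation: The epitope may cross the cut, but the flat curves have not excluded any domain. A domain can bind strongly alone although a longer construct from the same host fails. Altered exposure or glycan processing might be responsible. Examples are few, so check directly.

1. Titrate the antibody on all nine individual domains, both halves and the whole ectodomain in one run. This step matters most. Buy available domains before commissioning the rest.

2. Include controls for each domain, ideally two with different epitopes. Each vouches only for its own epitope. Retain the test antibody's original isotype.

3. Compare untreated, mock-incubated, PNGase F-digested and denatured, reduced antigen. Signal that withstands denaturation but drops with digestion points to glycans. Leftover signal may mean that digestion was incomplete.

4. Compare protein from ordinary and GnTI-deficient cells, verifying that the latter has a lower mass. Weaker binding indicates a need for processed glycans. Binding to free mannose does not settle the class.

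5. In any positive domain, eliminate every N-linked site, one per construct, whether its glycan is complex or oligomannose. Using identical dilutions, divide the area under each mutant's curve by that of the wild type. Low ratios mark possible contacts, and high ratios may reflect unshielding. Check the candidates' glycan class against site-specific mass spectrometry data.

6. Return to the whole ectodomain. Test the candidate knockouts separately and together, along with a version missing the region. This is essential because fragments can bind through glycans that the intact receptor does not require. If nothing changes, the hit may be incidental or other sites may compensate.

Reporting: Pending confirmation, claim only isolated-domain binding and a probable glycan contact. If every domain is negative, map by mutation in the whole ectodomain. Glycans on macrophages may differ from those on recombinant protein.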